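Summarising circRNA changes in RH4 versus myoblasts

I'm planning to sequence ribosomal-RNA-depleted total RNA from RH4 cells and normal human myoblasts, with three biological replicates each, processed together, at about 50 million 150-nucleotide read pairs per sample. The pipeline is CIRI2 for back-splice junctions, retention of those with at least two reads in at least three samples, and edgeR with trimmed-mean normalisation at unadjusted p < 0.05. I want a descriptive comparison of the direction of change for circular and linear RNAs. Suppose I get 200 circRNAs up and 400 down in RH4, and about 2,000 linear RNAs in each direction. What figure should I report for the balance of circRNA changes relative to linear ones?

I'll picture a circle from its formation to its counting. It is made slowly, resists exonucleases and is diluted whenever the cell divides. A rapidly dividing RH4 cell may therefore hold fewer copies than a myoblast, especially one that has become crowded and begun differentiating. I would harvest both subconfluent, but a growth-related difference is still a real difference for a descriptive comparison. A few minutes of handling will scarcely alter such stable molecules, and ribosomal depletion retains them.

At sequencing, the circle is recognised only if a read crosses its back-splice junction, so many species will have very few counts. Could that manufacture the imbalance? It would need to favour one direction enough to turn 300 against 300 into 200 against 400. The filter is symmetric and admits circles found in only one group, the libraries have similar depth and are processed together, and edgeR allows for counting noise. Sparse counts and unadjusted p-values will add false calls, but these should fall roughly both ways and tend to dilute the skew. I see no reason here for them to create it.

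I also wonder about normalisation, because trimmed means assume that most features are unchanged. Applied to junction counts alone, they would absorb part of any general loss of circles, probably understating the downward tendency. Taking the factors from the full gene counts gives both RNA classes the same reference, so I would do that and say so.

With the supposed counts, I would report that 67% of changed circRNAs (400 of 600) are lower in RH4, against about 50% of changed linear RNAs. That is a down-to-up ratio of 2:1 versus 1:1, or a twofold relative skew towards decreases. I would label it as a ratio of species counts at nominal p < 0.05, since it does not measure the change in total circRNA abundance.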